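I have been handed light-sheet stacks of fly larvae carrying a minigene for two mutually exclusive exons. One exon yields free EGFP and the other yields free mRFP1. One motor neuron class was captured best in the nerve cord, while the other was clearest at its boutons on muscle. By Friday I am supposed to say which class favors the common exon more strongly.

I would be confusing class with compartment. Even diffusible fluorophores can favor the dominant exon more in terminals than in somata, so I need both classes measured in one compartment. I also need the color-swapped construct. With B the common exon, each compartment's calibrated B:A is sqrt(R1 × R2), where R1 is red/green with B red and R2 is green/red with B green. Evidence for the shift covers only one gene, so I'll check mine. If log2(terminal B:A/somatic B:A) keeps its sign across constructs, it follows the exon. Reversal implicates color.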